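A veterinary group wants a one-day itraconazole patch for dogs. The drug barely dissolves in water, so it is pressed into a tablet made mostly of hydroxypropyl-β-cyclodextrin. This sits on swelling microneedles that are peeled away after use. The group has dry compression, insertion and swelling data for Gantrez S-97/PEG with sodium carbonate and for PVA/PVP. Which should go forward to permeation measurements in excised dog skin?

**Can the existing data settle the choice?**

No. None of those measurements exposes the gel to the dissolving tablet. Under concentrated hydroxypropyl-β-cyclodextrin, this Gantrez gel can leave its tips in skin within a day, despite being strong when dry. Greater swelling does not guarantee greater delivery either.

**Which material is the better starting point?**

Choose PVA/PVP, which is more likely to come out whole. Cast 15% PVA (85–124 kDa), 10% PVP (58 kDa) and 1.5% citric acid by weight in water, dry, and cure at 130 °C for three hours. Keep the cyclodextrin, since the drug needs it to dissolve.

**How should the group confirm its choice?**

The evidence is limited and may not carry over to dogs, so test each gel in dog skin for 24 hours under the real tablet. Include controls with glucose replacing cyclodextrin. Before wiping, magnify both array and skin, and record the percentage of needles missing tips per replicate. Loss only with cyclodextrin calls for another gel, while loss with glucose too suggests curing, swelling or handling faults. Compare permeation only among pairs that come out intact.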